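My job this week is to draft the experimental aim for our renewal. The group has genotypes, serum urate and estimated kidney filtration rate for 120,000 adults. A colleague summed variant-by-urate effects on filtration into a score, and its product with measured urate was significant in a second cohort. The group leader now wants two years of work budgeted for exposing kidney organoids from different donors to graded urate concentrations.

Before I budget anything, I need to know whether urate modifies genetic effects on filtration or filtration modifies genetic effects on urate. Urate is heritable and cleared largely by the kidneys, so the second is quite plausible.

In that case, measured urate includes a genetic value g times filtration. The scan finds g's variants, and score times urate contains about g² times filtration. We would be predicting filtration from itself. A second cohort reproduces that bias, and robust standard errors leave the inflated coefficient untouched. The essential change is to multiply by urate's additive polygenic score, which lacks the offending term.

Writing U for urate and F for filtration, I will do the following.

1. I'll keep unrelated people, split them 80:20 into discovery and target sets, and standardize both traits.
2. In discovery, I'll fit F ~ aⱼGⱼ + U + bⱼ(Gⱼ×U) + covariates for each dosage Gⱼ.
3. I'll also fit U ~ dⱼGⱼ + covariates there.
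4. In the target set, I'll compute and standardize S_add = ΣaⱼGⱼ, S_int = ΣbⱼGⱼ and S_U = ΣdⱼGⱼ. If S_U barely predicts urate, this approach can't help us.
5. I'll fit F ~ S_add + U + S_int + S_int×S_U + covariates and test the product, keeping measured urate as a main effect.
6. I'll exchange U and F and repeat steps 2–5.
7. I'll correct for both directions and any other trait pairs we tried.

The approach is supported mostly by simulation, so I'll check false positives and power on our genotypes, generating null and one-way interactions with and without exposure-dependent noise and analyzing each both ways.

If only urate appears as the modifier, and the reverse test was reasonably powered, the organoid aim has a rationale, though causation remains to be shown. The opposite result means rewriting the aim. Two signals may mean two-way modification. With neither, I'll describe our original finding as unresolved and propose only a pilot.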